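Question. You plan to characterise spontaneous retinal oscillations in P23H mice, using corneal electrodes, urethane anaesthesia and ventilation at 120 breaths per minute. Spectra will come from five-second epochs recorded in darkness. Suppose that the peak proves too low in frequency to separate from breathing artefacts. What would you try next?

Model answer. The generator of the signal is exposed to a chemical in every animal. Anything added to enable a measurement may change the rate being measured, much as excess unlabelled metal, added to follow a tracer's export from bacteria, can slow its loss.

The anaesthetic could thus be pushing the rhythm towards the artefact. In rd1 mice, urethane lowers a 10-15 Hz peak to 7-8 Hz and narrows it from about 5 Hz to 1 Hz. If P23H behaves similarly, which needs testing, better filtering would merely recover an artificially slow rhythm.

I would record fresh animals under ketamine/xylazine (87.5/10 mg/kg intraperitoneally). With both anaesthetics, I would paralyse the deeply anaesthetised, ventilated mice and gradually slow ventilation to 60 breaths per minute on oxygen, monitoring gas exchange and heart rate and following a top-up schedule established in unparalysed animals. A faster, broader peak under ketamine/xylazine would implicate urethane, and I would then use only the ketamine/xylazine values.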